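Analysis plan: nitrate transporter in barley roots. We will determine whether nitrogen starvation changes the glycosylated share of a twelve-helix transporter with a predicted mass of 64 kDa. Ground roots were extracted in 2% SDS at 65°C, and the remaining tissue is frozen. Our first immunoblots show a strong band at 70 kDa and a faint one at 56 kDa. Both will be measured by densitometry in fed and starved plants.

Band identity will be settled before densitometry. Hot SDS can drive most of a multipass protein into a sharp aggregate about a quarter above the monomer. Because hydrophobic helices bind SDS atypically, even a glycosylated monomer can run below prediction. Our band ratio could therefore reflect handling.

1. We will homogenize frozen roots cold with protease inhibitors, clear debris, and pellet membranes at 100,000 g for 30 minutes at 4°C.
2. Membranes will be extracted overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, then centrifuged again.
3. The supernatant will stand overnight in reducing SDS sample buffer at room temperature.
4. We will run it beside a hot SDS extract of the same roots.

This comparison decides what we quantify. If harsh treatment strengthens 70 kDa at the expense of 56 kDa, we will classify the upper band as a probable aggregate. If it persists unchanged, it may be a real modified form. Glycosylation will then be tested by glycosidase digestion of mild extract denatured at 37°C, alongside a mock digest. Until then, all labels remain putative.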